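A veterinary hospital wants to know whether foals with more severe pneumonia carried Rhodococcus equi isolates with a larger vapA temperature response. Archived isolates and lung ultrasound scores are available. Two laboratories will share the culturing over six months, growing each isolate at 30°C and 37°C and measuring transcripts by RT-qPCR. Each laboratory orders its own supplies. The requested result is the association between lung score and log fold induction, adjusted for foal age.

The association is interpretable only if each isolate's 30°C denominator is sound. Some plastic lots inflate that value dozens of times while others do nothing, so purchasing differences could pass for differences between isolates. Adjusting for laboratory would miss lot changes within a site.

Both sites will therefore use glass for starters and for three independent cultures per temperature, matching neutral broth, fill, shaking and harvest phase. A plastic lot will be permitted and logged only if several tubes agree with matched 30°C glass cultures within replicate variation.

Each gene's quantity will be A^(Cq of that isolate in 30°C glass − test Cq), where A is the measured per-cycle amplification factor. Induction will be the vapA quantity divided by the geometric mean quantity of the stable references gyrB and gapdh.

Responses far below a hundredfold will trigger a review of vessel records, and cultures from untested plastic will be repeated. Few strains have been characterized, so weak responses confirmed in glass will be retained. We will then regress lung score on log2 induction, age and laboratory.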